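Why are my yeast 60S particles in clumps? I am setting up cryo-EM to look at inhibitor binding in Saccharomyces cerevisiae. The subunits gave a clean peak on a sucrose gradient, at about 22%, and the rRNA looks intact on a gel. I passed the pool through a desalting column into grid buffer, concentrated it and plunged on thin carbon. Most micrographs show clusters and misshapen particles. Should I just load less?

Loading less will not repair particles that are already damaged. I would suspect the desalting column, because isolated subunits can aggregate and denature once their sucrose is gone, even over carbon.

Replace the column with a single addition of five volumes of diluent, aiming for 12% sucrose and 90–100 mM KCl. Each diluent concentration equals (6 × target − pool)/5, so yours needs 10% sucrose. Buffer it with 20 mM HEPES pH 7.5 plus 2 mM each of MgCl₂ and DTT. Ultrafilter to around 2 µM, then dilute tenfold in grid buffer at the plunger. You will freeze 200 nM subunits in 1.2% sucrose.

These amounts rest on limited experience with human 60S, so bracket them for yeast and watch both dispersion and contrast.

Once the clumps clear, examine the stalks and expansion segments, since a superb core can coexist with a damaged surface. If they are faint, prepare another batch with more sucrose and compare equally sized particle sets at about 6 Å before blaming motion or your inhibitor.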